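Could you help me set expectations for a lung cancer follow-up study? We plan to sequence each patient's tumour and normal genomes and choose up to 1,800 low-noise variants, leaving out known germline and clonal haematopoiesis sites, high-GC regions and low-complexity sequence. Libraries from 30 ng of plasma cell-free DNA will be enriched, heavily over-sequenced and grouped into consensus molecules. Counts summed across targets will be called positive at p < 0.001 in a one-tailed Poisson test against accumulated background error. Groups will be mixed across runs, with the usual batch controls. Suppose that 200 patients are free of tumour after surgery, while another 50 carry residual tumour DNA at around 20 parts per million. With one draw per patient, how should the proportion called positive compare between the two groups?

The comparison depends first on how many tumour molecules survive to be counted. Thirty nanograms holds about 9,000 haploid genomes, giving 16 million chances to see a variant across 1,800 sites. Some fragments fail to ligate, some escape capture, and some give too few reads for a consensus. Over-sequencing only helps with the last loss. At a rough 20 to 50% recovery, 3 to 8 million observations remain, so a variant fraction of 20 parts per million yields about 65 to 160 mutant molecules. Halve that if your figure counts tumour genomes and the variants are heterozygous. A tumour supplying only a few hundred targets would have much less margin.

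Normal molecules can also enter the count when damage or early PCR errors survive consensus. Assuming roughly one error per million, five million observations give five background counts and a threshold near 14. Even tenfold more error gives a threshold near 74, against about 100 to 150 total counts with tumour present.

Could errors cluster enough to break the Poisson model? Independent rare errors still sum to approximately Poisson counts, even when sites have different rates. Trouble requires unrecognised hotspots or sample-wide damage, and your site selection and consensus calling limit both. A modest excess is possible, but false positives would need to be ten times the nominal rate to average even two patients.

I would expect all or nearly all of the 50 with residual tumour to test positive, against zero or occasionally one of the 200 tumour-free patients (nominally 0.2 expected). Any misses should mainly involve small panels or poor recovery.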